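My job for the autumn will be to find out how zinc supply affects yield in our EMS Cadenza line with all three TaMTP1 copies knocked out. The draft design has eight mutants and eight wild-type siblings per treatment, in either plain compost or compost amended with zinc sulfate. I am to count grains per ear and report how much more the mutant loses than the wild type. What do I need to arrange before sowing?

I need a baseline that yields grain, and plain compost won't. Its own zinc already sterilizes this mutant on both the male and female sides, so I'd be comparing zero with zero. Sandy soil at half the zinc wouldn't give me selfed seed either.

What does bring seed set up to wild-type levels is sand and perlite, volume for volume, with a very low-zinc feed. I'll genotype early, wash the roots and move mutants and siblings across together. They'll get three feeds a week to maturity, containing 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8.

I can't attribute a difference between that and compost to zinc alone, because the substrate and other nutrients change too. I'll redraft with sand and perlite throughout, using this feed as my control and raising only ZnSO₄ for the treatments.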